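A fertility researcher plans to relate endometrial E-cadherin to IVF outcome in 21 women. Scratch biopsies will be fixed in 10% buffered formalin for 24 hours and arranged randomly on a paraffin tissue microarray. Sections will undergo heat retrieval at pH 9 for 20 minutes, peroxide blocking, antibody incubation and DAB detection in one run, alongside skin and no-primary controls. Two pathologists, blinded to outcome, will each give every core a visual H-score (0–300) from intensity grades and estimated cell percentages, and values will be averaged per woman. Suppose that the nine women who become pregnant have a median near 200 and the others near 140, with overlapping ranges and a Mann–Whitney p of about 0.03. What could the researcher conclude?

A visual H-score depends partly on the observer, since pathologists draw the boundaries between weak, moderate and strong staining differently. Disagreements of roughly 20 to 30 points on a core would be unsurprising. To create a 60-point gap, however, scoring errors would have to fall preferentially in favour of the women who became pregnant. Both pathologists are blinded and score every core, so a generous scorer raises both groups alike. Averaging reduces the remaining scatter, which tends to blur a real difference and is already part of the variation assessed by the test. Random placement and a single staining run likewise make a technical bias aligned with outcome unlikely.

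A separate question is whether the women differ in something that affects both staining and pregnancy. Endometrial expression can vary with cycle phase and hormone exposure, while age and embryo quality strongly influence IVF success. Such a factor would need to be substantially unbalanced between the groups and closely related to E-cadherin to explain the whole gap. Nothing described indicates this, although 21 women are too few to adjust for several factors. It limits a causal interpretation without undoing the observed association.

The researcher could conclude that, in this cohort, women who became pregnant had higher endometrial E-cadherin immunostaining, with medians of about 200 versus 140, assuming the skin and no-primary controls behaved as expected. The difference most likely reflects the tissue, and a p value near 0.03 provides moderate evidence for it, although its size is imprecisely estimated. E-cadherin is therefore a reasonable candidate marker of IVF outcome. The overlapping ranges mean that a score cannot yet reliably predict an individual woman's result, and the study does not show that raising E-cadherin would improve implantation.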